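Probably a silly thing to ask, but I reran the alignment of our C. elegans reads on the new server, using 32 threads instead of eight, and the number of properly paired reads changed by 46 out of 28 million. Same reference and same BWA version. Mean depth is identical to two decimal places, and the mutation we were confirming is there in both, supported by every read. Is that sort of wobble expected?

Yes, that is expected and harmless. BWA-MEM estimates the insert size distribution separately for each batch of reads, and the default batch size scales with thread count. Going from eight to 32 threads slightly shifts those estimates, so a few borderline pairs gain or lose the properly paired flag. Your mutation confirmation stands, and there is no need to rerun anything.

For reproducible alignments in future, add -K 100000000 to your bwa mem command, which fixes the batch size regardless of thread count, and keep the reads in the same order.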